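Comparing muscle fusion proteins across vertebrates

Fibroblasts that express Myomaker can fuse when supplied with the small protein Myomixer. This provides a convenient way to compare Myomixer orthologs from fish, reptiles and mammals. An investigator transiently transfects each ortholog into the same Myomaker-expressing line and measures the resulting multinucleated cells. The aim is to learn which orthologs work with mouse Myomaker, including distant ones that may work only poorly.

The most consequential choice is the expression construct. Each ortholog should be untagged, carried in the same backbone, and encoded as the only ORF on its transcript. Appending IRES-GFP seems harmless because it leaves the protein sequence intact, yet it can turn weak activity into an apparent absence of activity. One untested explanation is that upstream expression falls below a fusion threshold while GFP remains visible.

Transfection is therefore monitored in parallel wells with a separate GFP plasmid. Empty vector and mouse Myomixer serve as controls, and syncytium frequency and size are scored after staining nuclei and F-actin. Any ortholog previously found negative in a reporter vector is retested in this plain format before tags are introduced, since tagging can independently disturb expression, location or function. A clear reporter positive remains valid evidence of fusion.

Support for this precaution is qualitative, and its relevance to Myomixer is not established. It can be checked by comparing each ortholog with and without the cassette at matched times. Testing only the robust mouse control cannot settle the matter.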